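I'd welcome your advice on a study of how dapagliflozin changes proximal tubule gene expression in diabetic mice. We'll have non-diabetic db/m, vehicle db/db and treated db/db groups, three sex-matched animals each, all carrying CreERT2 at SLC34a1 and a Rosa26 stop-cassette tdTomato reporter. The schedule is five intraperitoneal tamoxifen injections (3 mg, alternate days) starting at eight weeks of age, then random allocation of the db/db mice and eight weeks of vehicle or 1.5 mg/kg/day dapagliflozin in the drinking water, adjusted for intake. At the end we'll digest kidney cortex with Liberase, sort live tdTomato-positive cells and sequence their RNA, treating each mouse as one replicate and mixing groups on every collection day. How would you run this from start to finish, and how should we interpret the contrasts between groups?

Your sort reads a permanent mark of the cells that expressed Slc34a1 during tamoxifen exposure, together with their descendants. You might worry that diabetes or dapagliflozin changes which cells are marked. However, tdTomato is driven from Rosa26 after recombination, so later changes in Slc34a1 cannot erase it, and labelling precedes randomisation. Residual tamoxifen could add only a little during treatment. The db/db mice may label somewhat differently from db/m, given their weight and early diabetes, but lower efficiency mainly costs yield. It would take a substantial shift between tubule segments to distort the profiles, which is unlikely with repeated dosing and cortical sampling, and segment markers would reveal it.

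Proximal tubules are also autofluorescent, but tdTomato is usually far brighter, so a reporter-negative kidney should set a clean gate. Digestion will induce stress genes, but with matched handling and mixed collection days, that is unlikely to mimic a drug effect. If dapagliflozin did nothing to these cells, the two db/db groups should cluster together.

I would run it as planned. Give tamoxifen, allow a week or so of washout, record baseline glucose and weight, and randomise. Measure drinking frequently to maintain 1.5 mg/kg/day, and confirm that blood glucose falls. Collect at a consistent time of day, save a piece of kidney to check labelling, digest briefly, and sort live tdTomato-positive singlets into lysis buffer. Check RNA quality and tubule marker enrichment, then analyse counts per mouse, accounting for collection day. Vehicle db/db versus db/m shows the effect of obese, leptin-receptor-deficient diabetes. Treated versus vehicle db/db shows the total drug effect, including both local SGLT2 inhibition and improved glycaemia. Treated versus db/m shows what remains abnormal or is newly altered. Genes shifted by disease and returned towards db/m levels are your rescue candidates, with three mice per group mainly revealing large changes.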